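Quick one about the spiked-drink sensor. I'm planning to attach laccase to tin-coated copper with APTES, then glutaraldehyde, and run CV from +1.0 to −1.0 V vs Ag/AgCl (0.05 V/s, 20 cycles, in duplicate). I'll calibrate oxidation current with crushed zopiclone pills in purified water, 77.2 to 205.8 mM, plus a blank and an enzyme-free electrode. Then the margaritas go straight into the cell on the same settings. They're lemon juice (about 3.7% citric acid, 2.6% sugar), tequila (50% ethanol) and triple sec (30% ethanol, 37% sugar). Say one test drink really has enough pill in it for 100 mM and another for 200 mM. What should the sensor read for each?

For the calibration to transfer, zopiclone must control the current in the same way in both liquids. Lemon juice at 3.7% contains about 190 mM citric acid, so a drink that is one-quarter juice contains roughly 50 mM, at around pH 2.5. It will conduct much better than purified water containing a little dissolved tablet material.

That matters especially for this electrode. Tin and copper oxidise well below +1.0 V, and citric acid dissolves their protective oxides and complexes the released ions. A silane and enzyme film will not prevent this over about 27 minutes per run. Metal dissolution is therefore likely to exceed any drug signal, even in an unspiked drink. Acid and ethanol at roughly 30% will probably impair laccase, and sugar will slow diffusion somewhat, but neither effect removes the corrosion current.

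The standards have a separate problem. Their nominal concentrations correspond to 30–80 g/L, while zopiclone dissolves in water to roughly a millimolar or less. All are saturated, so any slope probably reflects excipients or electrode ageing. Acid protonates zopiclone and dissolves more of it, but the drinks would need to dissolve about 39 and 78 g/L amid a heavy load of tablet solids. Equal nominal concentrations therefore do not mean equal dissolved concentrations.

The sensor should not be expected to read 100 and 200 mM, or to preserve their twofold ratio. The likeliest result is a large, drifting, broadly similar current in both drinks, possibly beyond the calibration range, with an unspiked margarita also appearing positive. Exact readings cannot be predicted. The first check is unspiked margarita on fresh electrodes with and without enzyme. Quantification would require an inert electrode, dilution into buffered electrolyte, and fully dissolved, matrix-matched standards at much lower concentrations.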